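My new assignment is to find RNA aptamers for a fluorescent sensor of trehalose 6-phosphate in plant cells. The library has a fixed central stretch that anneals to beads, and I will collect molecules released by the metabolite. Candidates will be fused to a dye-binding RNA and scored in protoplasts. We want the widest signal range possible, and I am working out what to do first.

That fixed stretch must be available to pair with the beads. At least one strong doxycycline switch in yeast stays rare under capture, probably through poor docking, so my system deserves a check.

I will load equal labelled amounts of a good capturer and a known aptamer with my docking stretch paired internally onto separate bead portions. Capture remains my main route. If the folded RNA loads much worse, I will also try column selection and screen late pools clone by clone, however inactive they look. Otherwise, I will expand capture.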